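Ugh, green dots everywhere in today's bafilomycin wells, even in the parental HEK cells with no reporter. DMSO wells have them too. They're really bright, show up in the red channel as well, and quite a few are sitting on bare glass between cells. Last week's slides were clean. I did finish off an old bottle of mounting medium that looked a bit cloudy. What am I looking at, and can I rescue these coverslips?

You're almost certainly looking at autofluorescent debris from that cloudy mounting medium, either precipitate or microbial growth. Dots on bare glass, in both channels and without a reporter, aren't LC3 puncta. To confirm, put a drop of the dregs under a clean coverslip and image it beside fresh medium at the same settings. If both are clean, test your PBS and fixative the same way, plus any antibodies you used. Replace or filter suspect buffers, and spin antibodies at top speed in a microfuge for ten minutes.

The coverslips may well be recoverable, so try one first. Peel off any sealant and soak the slide in PBS in the dark until the coverslip slides off freely. That often takes 15 to 30 minutes, but hard-setting medium may need overnight at 4°C. Don't prise it off, or you'll strip the cells. Wash gently three times for five minutes in filtered PBS, then remount on a clean slide with fresh medium.

If the parental cells and bare glass come up clean, remount the rest the same way. If a few specks remain and red is a spare channel, exclude dots that appear in both colours, using the same rule for every well. If they're still everywhere, repeat the experiment, because the debris will swamp your counts.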